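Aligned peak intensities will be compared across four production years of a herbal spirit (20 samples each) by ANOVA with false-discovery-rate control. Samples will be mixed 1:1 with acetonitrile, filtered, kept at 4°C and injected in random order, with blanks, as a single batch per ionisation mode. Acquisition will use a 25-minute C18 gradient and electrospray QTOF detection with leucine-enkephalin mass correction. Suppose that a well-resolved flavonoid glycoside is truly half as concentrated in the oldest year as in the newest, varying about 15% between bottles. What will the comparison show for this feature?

The feature will show a clear effect of production year that survives false-discovery-rate correction, with mean intensity in the oldest year about half that in the newest.

With 15% variation and 20 bottles per year, each mean has a standard error of roughly 3.4%. A twofold difference is about 0.69 on the natural log scale, against a standard error for the difference of roughly 0.05, giving a separation of around 14 standard errors. Ordinary analytical scatter and correction for thousands of features will leave that highly significant.

The peak is well resolved and the samples share a similar matrix and identical dilution, so intensity should track concentration approximately within the detector's working range. Random injection order spreads sensitivity drift across all years, and a single batch per mode avoids offsets between batches.

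We will report the adjusted ANOVA result together with the oldest-to-newest contrast, expecting a ratio near 0.5, or a log2 fold change near −1. The two middle years will be placed by their own measured means.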